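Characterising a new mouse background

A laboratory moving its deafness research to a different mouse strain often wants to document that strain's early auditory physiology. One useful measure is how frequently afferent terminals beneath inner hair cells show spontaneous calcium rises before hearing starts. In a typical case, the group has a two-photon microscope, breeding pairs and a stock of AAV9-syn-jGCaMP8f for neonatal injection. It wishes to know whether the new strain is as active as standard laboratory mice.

The most important decision precedes any imaging. Breed in Snap25-GCaMP6s, or NeuroD1-Cre with conditional GCaMP6f, and use the same label in both backgrounds. Injection saves months of backcrossing, but can yield about an order of magnitude fewer detected events. Set against transgenic reference values, a normal strain would seem severely impaired. The probable reason is that small, weakly expressing terminals emit too little light for minor transients to be distinguished. Neither immunostaining nor normalisation to labelled terminals resolves this.

With suitable P4–P9 animals, proceed as follows.

1. Remove apical bone while preserving the duct's membranes, since a breach exaggerates supporting-cell calcium waves.
2. Acquire at least five minutes per field from both faces of the hair cells, because pillar terminals are more active than modiolar ones.
3. Substitute frames defocused by respiration, register lateral movement, and bridge the affected trace segments by interpolation.
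4. Apply top-hat filtering and Voronoi-Otsu labelling to the average image. Allocate terminals to the closest hair cell, using correlation where ownership is unclear.
5. Convert to ΔF/F0 = (F − F0)/F0, where F0 is resting fluorescence. An event must exceed two standard deviations of its trace, with a half-maximum width over 200 ms.
6. Express counts per minute. For each hair cell, combine its terminals and treat peaks within one second as one event.
7. Report the active share of visible terminals together with recording length.

Pooled rates are usually one to two per minute. Values several times lower call for a plot of rate against brightness and noise before any biological interpretation.

Support for the expression explanation is limited, as its effect has not been separated from those of indicator and mouse line. Another vector may prove adequate if validated against a transgenic. Even well-labelled terminals can conceal events, and transient rates are not spike rates.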